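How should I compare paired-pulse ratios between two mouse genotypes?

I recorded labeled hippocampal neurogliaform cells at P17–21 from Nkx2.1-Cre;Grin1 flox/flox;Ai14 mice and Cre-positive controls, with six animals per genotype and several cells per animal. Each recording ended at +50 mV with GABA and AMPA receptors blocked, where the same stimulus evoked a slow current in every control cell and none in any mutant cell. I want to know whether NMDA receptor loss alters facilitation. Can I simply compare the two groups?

Yes, compare all labeled mutant cells with all labeled controls, accounting for which animal each came from. For each cell, divide the mean second EPSC amplitude by the mean first amplitude. Fit a mixed model with genotype as a fixed effect and mouse as a random intercept, or compare the six animal means per group. Report the difference with its confidence interval.

Grouping by genotype becomes misleading when many reporter-positive cells keep their receptors. That happens with Htr3A-Cre and floxed Grin1, where roughly a quarter of labeled neurogliaform cells are null and about half retain NMDA/AMPA ratios above 1, even in older pups. There you would classify each cell by its ratio and use the escapers as controls within the slice.

Your recordings at +50 mV already settle the matter. Every mutant cell lacked the current, which fits the nearly complete loss expected from Nkx2.1-Cre. You have no escapers diluting the mean, so there is no reason to set a cutoff, split the mutants or collect extra cells. Go ahead with the comparison you planned.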